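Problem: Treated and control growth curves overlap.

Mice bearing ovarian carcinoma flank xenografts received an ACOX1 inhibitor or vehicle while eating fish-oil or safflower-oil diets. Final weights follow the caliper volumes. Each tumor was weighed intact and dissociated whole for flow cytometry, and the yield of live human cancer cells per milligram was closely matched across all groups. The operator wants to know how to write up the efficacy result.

Action: Proceed with the planned analysis of size and weight. Model log final weight with terms for diet, drug and diet by drug, counting each mouse once. Give the treated-to-vehicle ratio and confidence interval for each diet, and plot the growth curves.

Reason: Overlapping curves deserve suspicion when treatment changes what a tumor is made of. An ACOX1 inhibitor given with fish oil can do this, apparently leaving fluid, necrotic material and perhaps stroma in place of cancer. That situation calls for scoring non-necrotic, pan-keratin-positive cells over entire sections. It would also mean fewer live cancer cells in each milligram of intact tumor. Here that yield matches across groups, so similar weights imply similar amounts of living cancer. There is no need to repeat the experiment for histology.

Reporting: If the intervals include one, state that no effect was detected at this dose and duration. Say how large a benefit they still allow, because a wide interval leaves the question open, whereas a narrow one argues against a useful response.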